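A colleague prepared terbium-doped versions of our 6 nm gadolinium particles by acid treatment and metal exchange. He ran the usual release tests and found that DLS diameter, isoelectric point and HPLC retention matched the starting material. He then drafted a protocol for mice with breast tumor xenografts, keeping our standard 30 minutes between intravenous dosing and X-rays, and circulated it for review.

These particles were reprocessed at a size where kidney filtration changes sharply. A 1–2 nm shift could escape all three release tests yet leave them circulating during irradiation. Please compare both batches by Taylor dispersion analysis. Regardless of the result, measure the metals in blood, tumor and surrounding tissue at treatment dose, using at least three mice per batch at 30 minutes, 1, 4 and 24 hours, and 7 days. Schedule X-rays for when blood and surrounding tissue have cleared and tumor content is still high.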